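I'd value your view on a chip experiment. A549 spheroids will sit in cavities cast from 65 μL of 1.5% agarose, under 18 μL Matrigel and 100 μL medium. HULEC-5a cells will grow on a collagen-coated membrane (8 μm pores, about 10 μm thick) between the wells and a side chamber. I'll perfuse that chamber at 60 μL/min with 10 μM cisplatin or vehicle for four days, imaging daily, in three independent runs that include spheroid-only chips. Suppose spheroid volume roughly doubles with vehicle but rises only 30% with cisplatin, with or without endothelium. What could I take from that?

A 30% gain against a 100% gain is about 70% less added volume, and the vehicle chips share the gel, flow and handling, so the difference belongs to cisplatin. What gives me pause is that the endothelium made no difference. Should it have held the drug back?

Cisplatin is only about 300 Da and passes readily between cultured endothelial cells. It should diffuse through a few millimetres of dilute gel in hours, roughly, which is short beside four days. Meanwhile, 60 μL/min brings 3.6 mL past the membrane each hour, against a well content under 0.2 mL, so a single cell layer won't exhaust the supply. Even an intact monolayer should only delay exposure modestly, so matching responses are what I'd expect, and they don't tell you how tight the layer is.

If the three runs agree, you can conclude that perfused 10 μM cisplatin reaches the spheroids and substantially slows their net growth, leaving them about 35% smaller than controls, with no evident protection from the endothelium under these conditions.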